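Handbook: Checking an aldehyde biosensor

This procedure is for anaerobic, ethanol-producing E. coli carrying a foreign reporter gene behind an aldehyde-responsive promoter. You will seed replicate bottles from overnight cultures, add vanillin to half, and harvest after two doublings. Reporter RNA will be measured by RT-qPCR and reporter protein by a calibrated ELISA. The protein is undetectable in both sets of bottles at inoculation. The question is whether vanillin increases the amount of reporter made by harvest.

1. Compare treated and untreated reporter levels directly at two doublings. Early comparisons can mislead for proteins such as FrmA, which is abundant in both conditions despite transcript induction, most likely through a stock that the control carries over from its overnight. Your reporter starts out undetectable in both, so what you measure was made during the experiment.

2. Normalize each ELISA reading to total protein, and keep it within the standard curve. This prevents differences in cell harvest or a saturated signal from distorting the comparison.

3. Divide the treated level by the untreated level, and estimate the uncertainty from the replicate bottles. If the control is below the quantification limit, divide by that limit and give a lower bound, since a denominator near zero is unreliable.

4. Calculate the RNA change against stable reference genes. It describes the transcript level at harvest, whereas the protein has accumulated since inoculation, so the two changes need not be equal.

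5. Report the protein ratio as the sensor's response at two doublings. Keep the overnight precultures and the single harvest.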